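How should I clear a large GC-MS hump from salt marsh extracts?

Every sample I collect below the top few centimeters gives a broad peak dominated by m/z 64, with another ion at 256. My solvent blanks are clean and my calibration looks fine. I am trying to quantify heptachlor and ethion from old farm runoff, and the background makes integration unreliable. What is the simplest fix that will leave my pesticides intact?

Such humps arise because microbes in waterlogged mud make sulfide, some of which oxidizes to elemental sulfur and is extracted alongside your pesticides.

Use coarse copper granules. You will read in EPA Method 3660B that copper can degrade heptachlor and ethion, but those severe losses belong to fine powder. From solvent, cold treatment with clean granules should return somewhere around 85–90% of both. Retreating to tetrabutylammonium sulfite adds handling and offers no overall gain in gentleness.

Buy a high-purity grade of 10–40 mesh. After activation in concentrated hydrochloric acid, rinse it successively with ultrapure water, methanol and dichloromethane, three times apiece. Keep adding half teaspoons until the newest granules remain shiny, then store the vial in the fridge overnight. Any further blackening calls for another portion.

Evidence beyond clean standards is lacking, so test three spiked marsh extracts. Percent recovery is 100 times the treated signal over the untreated signal, after normalizing to an internal standard added after cleanup and deducting what was already present. Check that the hump has disappeared, too.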